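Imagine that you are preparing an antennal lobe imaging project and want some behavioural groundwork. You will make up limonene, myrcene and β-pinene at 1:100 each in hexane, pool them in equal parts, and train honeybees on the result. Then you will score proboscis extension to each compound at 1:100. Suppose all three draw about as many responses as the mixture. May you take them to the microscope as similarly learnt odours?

Yes, you may, and I want you to see what earns that answer. There is a neighbouring experiment in which I would say no. Raise one of these compounds to 1:10, leave the other two at 1:100, and the bees learn the concentrated one best. You see its lead if you begin testing at 1:1000, but by the time you reach the training dilutions, all three look as good as the mixture.

Now look at our recipe. Every bottle is at 1:100, so nothing has that head start. Take bees trained on equal ratios down to 1:1000 and their responses to all three compounds sink below the mixture by a similar amount. The compounds still tie, just as they did at training strength.

So run it the usual way. Harness about thirty bees and put 5 µl of the mixture on filter paper. A training trial is six seconds of odour, with 1 M sucrose for the final three. Do that three times at ten-minute intervals, then once more the following morning.

Next come the single compounds at 1:100, unrewarded and in shuffled order. Write down a yes or a no for each bee. Between those tests, bring back the mixture with half a second to a second of sucrose to sustain the response, and keep for analysis the animals that answer it every time.

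Each bee supplies both a mixture score and a compound score, so your data are paired, and you want McNemar's test. You are making three comparisons, so divide 0.05 by three. Finally, look at whether the compounds differ from one another, since that is what unequal learning would require.

In the case we supposed, they do not. Treat the three as similarly learnt, and take all of them forward to imaging.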